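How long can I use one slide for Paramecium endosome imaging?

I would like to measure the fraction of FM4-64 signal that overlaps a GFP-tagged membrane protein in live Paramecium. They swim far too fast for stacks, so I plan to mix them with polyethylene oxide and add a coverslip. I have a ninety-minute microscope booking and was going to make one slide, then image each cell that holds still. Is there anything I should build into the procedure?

Build in a check that the mount isn't changing the dye pattern. Live Tetrahymena thermophila, specifically cadmium-induced GFP-Rab cells in dilute medium, can develop apparent multivesicular phagosomes when held in polymer under a coverslip. These accumulate FM4-64 and could be scored as endosomes. Limited, qualitative evidence indicates that they affect more cells with time and stand out in polyethylene oxide. For Paramecium this is only a risk, so find out whether it applies.

It would matter because your fraction is dye intensity overlapping GFP divided by total dye intensity. A new bright body without your protein adds only to the denominator, while one with your protein can push the fraction up.

1. Begin imaging soon after mounting, examine the dye channel for large bodies with internal vesicles, and save the slide age with each stack. This costs almost nothing.

2. Before excluding any cells, split a labeled culture. Mount one half and let the other swim.

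3. At roughly 10, 30, 60 and 90 minutes, score 30–50 cells on the aging slide and another 30–50 freshly mounted from the swimming half. This matches time since labeling. Don't score normal food vacuoles or ordinary endosome clusters as abnormal.

4. If the bodies are equally common in both, look at unlabeled and polymer-free cells, plus uninduced cells if your construct is inducible, before calling them artifacts.

5. If they increase only on the aging slide, first try replacing slides before they become common. Don't assume that another polymer will prevent them.

6. If that is impractical, you can quantify cells with few or none, although this isn't a proven gain in accuracy and could discard real biology. Write the rule first, select with GFP hidden, record rejections, and calculate overlap both with and without the affected cells.

If the bodies remain rare for the full ninety minutes, keep your single slide and sample normally.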